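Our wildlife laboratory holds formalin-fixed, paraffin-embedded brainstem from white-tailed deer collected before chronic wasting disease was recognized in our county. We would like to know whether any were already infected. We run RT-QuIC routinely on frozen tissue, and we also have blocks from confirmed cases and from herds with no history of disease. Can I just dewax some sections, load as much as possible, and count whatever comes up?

That could give you a false first case. Fixed tissue can seed roughly a thousandfold less than frozen, and dewaxed brain generally amplifies at 10⁻² or 10⁻³. However, negatives can react there too. Laboratories differ on this, for reasons still unsettled, so find out how yours behave.

1. Prevent microtome carry-over first. Shave off each block's exposed surface with a new blade, then change to another new blade for the sections you will test.
2. Dewax and homogenize, counting dilutions from the tissue. A 10% homogenate is 10⁻¹, and a further 1:1,000 makes 10⁻⁴.
3. Run infected deer, including weak cases, from 10⁻² through 10⁻⁸ beside dozens of uninfected deer. A few controls can miss occasional reactions. Match all processing, including any formic acid treatment, which reduces seeding. Cleanly recut and retest reacting negatives before settling anything, or contamination may push you into diluting away weak cases.
4. Adopt the one dilution that best distinguishes the groups. Try 10⁻⁴ first, in PBS with 0.1% SDS and N-2 supplement, adding 2 µL to 98 µL of reaction mix in four wells.
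5. Score each animal by averaging its wells' maximum fluorescence. With dilution and reader settings fixed, the threshold is the mean negative score plus five standard deviations.
6. Require both a score above threshold and at least two rising wells for a positive.
7. When just one well rises, add four more and assess all eight. Also recut suspect blocks with two new blades. Chance signals may disappear on repetition, but transferred prions can show up again even in fresh homogenate.
8. Verify the settings on known deer that played no part in choosing them.

The 10⁻⁴ starting point rests on limited human frontal lobe work, so your titration decides. Early infections may need heavier loading. If an animal reacts only at 10⁻² or 10⁻³, seek confirmation by immunohistochemistry.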